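A reporter can light up in cells kept dark, even though the RNA editor that activates it is supposedly switched on by light. Light controls only recruitment to the target, and the abundant, hyperactive enzyme edits without being recruited.

I also read about TRC40, which carries membrane proteins in a greasy groove. Adding negative charges to kill the groove dislodges ordinary cargo but retains certain others, possibly by electrical attraction. The mechanisms differ, but each "off" condition still does something.

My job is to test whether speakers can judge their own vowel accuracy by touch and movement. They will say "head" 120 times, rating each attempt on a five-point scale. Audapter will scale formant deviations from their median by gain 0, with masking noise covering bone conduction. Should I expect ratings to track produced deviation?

Gain 0 is my darkness, or my dead groove. If it passes some deviation, ratings could track production by ear, and I would give touch too much credit.

Neither paper can tell me how much passes. That is a fact about Audapter, whose clamp, on thin evidence, leaves about half the measured deviation despite accurate magnification. Tracking and filtering errors are the probable reason, and whether people hear the remainder is unknown.

I will pilot gain 0 while recording both microphone and headphones, then track formants independently offline, because the shift log shows only requests. For each speaker I will divide mean heard distance from the median by mean produced distance over 40–60% of the vowel, and again early on. Unless heard deviation is negligible, I will report ratings under partially attenuated feedback.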